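Cold can destroy an activity while preserving the material that carried it. I've been reading about Pma1, a proton pump in yeast membranes. Frozen storage lowers its activity even in glycerol, while other enzymes keep supplying a signal that can hide the loss. Whatever survives storage can thus lend false credibility to a preparation.

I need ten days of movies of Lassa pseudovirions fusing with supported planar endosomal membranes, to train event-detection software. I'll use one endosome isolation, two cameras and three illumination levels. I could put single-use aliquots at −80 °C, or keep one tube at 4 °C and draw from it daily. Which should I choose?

Both options ask stored material to substitute for fresh, and the colder one needn't be gentler on fragile structures. Fusion is my counterpart to the pump, and docking is the surviving signal. I could collect convincing fields of particles with no events to train on.

I'll choose the refrigerator. Frozen endosomes can yield uneven membranes where docking is normal but fusion fails, possibly through faulty bilayer assembly. The pump calls for same-day assays, but endosomes keep for two weeks at 4 °C, losing around a quarter of their permissiveness. I'll label the tube “do not freeze”, confirm smoothness and fusion daily, and allow about a third more docked particles for the last movies.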